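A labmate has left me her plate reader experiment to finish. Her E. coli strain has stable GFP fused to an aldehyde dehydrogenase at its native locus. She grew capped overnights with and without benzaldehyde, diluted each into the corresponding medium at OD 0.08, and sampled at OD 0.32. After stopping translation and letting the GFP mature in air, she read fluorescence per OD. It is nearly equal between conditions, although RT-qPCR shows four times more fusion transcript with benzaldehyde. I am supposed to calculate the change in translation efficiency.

Dividing fluorescence by transcript would suggest that translation fell fourfold, but it would credit today's mRNA with protein made last night. The message turns over in minutes, whereas a stable fusion is lost mainly through growth.

The control worries me most. Its capped overnight may have built up aldehydes that induce this gene, while the treated overnight may have removed its benzaldehyde and relaxed. The untreated wells could therefore have started brighter. Her matched media offer no protection, and this gene need not belong to the general stress response. RpoS or TnaA could support the idea, but their absence would not dismiss it.

First, I calculate the inherited fraction as starting density over harvest density. That gives f = 0.25, or two doublings.

Second, I predict the protein ratio as [fT + (1 − f)r]/[fC + (1 − f)], treating the transcript ratio r as constant. T and C are fusion levels in the treated and control inocula, relative to steadily growing untreated cells. With r = 4, trial values of T = 1 and C = 10 give exactly 1.

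Third, and most importantly, I replace those guesses by reading each overnight separately beside an exponential control, using the same maturation step.

Fourth, I examine brightness itself after subtracting an untagged strain's background. Masked induction predicts that both conditions are bright despite little control transcript.

Fifth, I repeat with precultures kept exponential. Bringing the control's excess below 10% takes log2[(C − 1)/0.1] doublings, so I need about seven if C is 10. The fluorescence ratio should then move toward four.

The case for carryover is circumstantial until I run these checks. I will report transcript induction with no detectable protein difference at two doublings, and name inheritance as plausible. I would favor post-transcriptional regulation if the gap survives dilution, the fusion proves short-lived, or the measured inocula cannot account for it.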